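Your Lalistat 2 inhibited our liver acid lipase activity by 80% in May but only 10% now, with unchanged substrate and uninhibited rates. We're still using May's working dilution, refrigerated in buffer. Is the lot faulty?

The lot is probably fine, since it worked in May. My best bet is that the working dilution has gone off. Lalistat 2 is a carbamate that can hydrolyse during prolonged storage in buffer, and it can also precipitate in the cold or stick to the tube. Your unchanged uninhibited rates suggest that the enzyme and substrate are behaving.

Make a fresh dilution from a frozen DMSO stock, or preferably dissolve remaining powder at 10 mM in anhydrous DMSO. Let the vial reach room temperature before opening it to keep condensation out. Store single-use aliquots at -20 or -80 °C, and dilute into buffer only on the day of use.

One plate should settle it. Using the same liver preparation, compare vehicle, the old dilution and fresh inhibitor at May's concentration, alongside a fresh series from about 10 nM to 10 µM. Match DMSO across wells at 1% or less, and include blanks without enzyme. Inhibition is time dependent, so keep the protein amount and preincubation as they were in May. If those weren't recorded, allow 15 to 30 minutes with the enzyme before adding substrate.

If fresh inhibitor restores roughly 80% inhibition, discard the old dilution and repeat any recent measurements that relied on it, since they will have underestimated the Lalistat-sensitive activity. Some residual activity is normal in crude liver.

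If fresh inhibitor also fails, check the pH of the complete reaction, usually 4 to 4.5, because other liver esterases contribute more as it rises. Then test a frozen aliquot of May's liver preparation or recombinant lysosomal acid lipase. Good inhibition there would point to a difference in your current samples. If freshly dissolved powder fails against that control too, send the supplier the lot number, storage history and both sets of results, and request a replacement.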